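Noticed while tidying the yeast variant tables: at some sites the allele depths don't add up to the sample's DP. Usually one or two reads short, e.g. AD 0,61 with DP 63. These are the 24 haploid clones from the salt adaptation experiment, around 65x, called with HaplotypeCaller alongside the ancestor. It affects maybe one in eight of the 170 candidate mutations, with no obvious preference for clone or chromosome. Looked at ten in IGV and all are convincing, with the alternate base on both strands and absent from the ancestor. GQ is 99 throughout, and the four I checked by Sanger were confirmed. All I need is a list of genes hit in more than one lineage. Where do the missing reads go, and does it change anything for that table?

Nothing is wrong, and it doesn't change your gene table. The missing reads are ones HaplotypeCaller considered uninformative. They passed its filters and count towards the sample's DP, but didn't favour one allele clearly enough to be counted in AD. That typically happens when a read has a poor base at the site or ends partway through a repeat. AD 0,61 with DP 63 means 61 reads supported the alternate, none supported the reference and two were undecided, which is a clean haploid call.

To make the list:

1. Annotate the 170 candidates with SnpEff or VEP, using the annotation that matches your reference.
2. Keep protein-altering and splice changes for the main table, with synonymous and promoter changes listed separately.
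3. Count independent lineages per gene and keep genes with two or more. Clones from the same population count once.

Include the exact mutations and the coding length beside each gene. Different mutations in one gene are the best evidence of parallel adaptation, whereas an identical change in several lineages may have been present at low frequency in the starting culture, and very long genes can collect two hits by chance.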